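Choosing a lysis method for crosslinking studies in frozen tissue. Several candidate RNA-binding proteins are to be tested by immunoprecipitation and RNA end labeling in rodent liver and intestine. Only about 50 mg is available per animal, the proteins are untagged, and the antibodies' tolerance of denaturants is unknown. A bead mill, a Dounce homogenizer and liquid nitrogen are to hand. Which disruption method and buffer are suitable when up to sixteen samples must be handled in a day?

I would pulverize the tissue under liquid nitrogen, crosslink the frozen powder, then lyse it in the bead mill, which handles sixteen samples consistently. Use standard iCLIP buffer, which most immunoprecipitating antibodies tolerate.

- Crush each piece in prechilled foil to limit losses. Spread it thinly over dry ice, reserve a no-UV portion, and start with three 400 mJ/cm² exposures at 254 nm, mixing between them.
- Add 1 mL per 50 mg of 50 mM Tris pH 7.4, 100 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Include protease and RNase inhibitors, especially for intestine.
- Mill twice for 20 seconds, cooling on ice between runs. Treat with DNase and titrated RNase I, then clear at 16,000 g for 15 minutes at 4°C.
- Use 0.5 to 1 mg protein per immunoprecipitation, which allows several candidates per animal, and wash with up to 1 M NaCl.

Pilot each antibody on spare tissue. Compare lysate processed immediately with lysate held as long as a full batch takes, and check whether smaller labeled bands grow, since fragments formed after lysis can carry much of the label. If capture is poor, omit SDS and deoxycholate. If degradation or co-purifying proteins persist, heat the lysate in 1% SDS and dilute tenfold before capture, provided the antibody recognizes denatured protein. The Dounce is better for a few samples or for isolating nuclei.

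Powdering everything beforehand and storing it at −80°C makes two batches of eight comfortable in a day.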